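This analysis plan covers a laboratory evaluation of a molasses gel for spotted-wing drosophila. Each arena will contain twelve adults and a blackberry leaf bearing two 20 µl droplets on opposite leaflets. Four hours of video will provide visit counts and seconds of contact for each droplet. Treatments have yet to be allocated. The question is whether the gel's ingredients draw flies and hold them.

The usual comparison is bait against water, but that can set the baseline too low. Even plain agar can receive far more visits and contact than water, sometimes rivalling bait.

We will therefore pair the gel directly with an equal volume of additive-free agar that stays raised throughout, randomising sides. Separate arenas will pair agar with water to measure the blank's own effect, since existing evidence is narrow. Each pairing will be analysed separately, within arenas. Claims will rest on gel-to-agar ratios, with confidence intervals, for visits and for contact time.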